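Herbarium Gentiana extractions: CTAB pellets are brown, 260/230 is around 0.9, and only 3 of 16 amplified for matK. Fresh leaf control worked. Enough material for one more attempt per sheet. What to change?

Polyphenol and polysaccharide inhibition is likeliest, probably alongside fragmentation. Before using more leaf, spike some extract into your control PCR. Failure confirms inhibition.

- Try 1:10 and 1:50 dilutions with 0.4 µg/µL BSA and 40 cycles. Column-clean extracts that still inhibit.
- If the spiked control works, suspect degradation and amplify matK in overlapping 150 to 250 bp pieces.
- Only then re-extract, starting with two sheets. Wash 10 to 20 mg of ground leaf twice in sorbitol buffer, lyse in CTAB with 2% PVP and 1% mercaptoethanol, extract twice with chloroform, and finish on a silica column. Include a blank.

If even short amplicons fail, save the DNA for genome skimming, which tolerates fragmentation well.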